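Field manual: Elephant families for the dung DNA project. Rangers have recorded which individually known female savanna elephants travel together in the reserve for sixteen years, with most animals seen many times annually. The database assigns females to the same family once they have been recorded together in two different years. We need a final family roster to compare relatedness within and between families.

1. Treat the database families as provisional, and leave genotypes aside. The software adds links but never removes them, so families that joined late appear to have always been one.

2. Build a separate network for each family in every well-observed year. This matters most, because pooling hides change. Use the half-weight index, 2x/(a+b), where x counts days together and a and b count each female's sighting days.

3. Partition each network by eigenvector-based modularity. Scores over about 0.3 suggest subdivision, which searching for one connecting female can miss. Flag animals with absolute eigenvector values under 0.1 as uncertain.

4. Count the subsets' days together and apart annually. If separation steadily gives way to near-constant company, keep the original families and note when they merged, since combining them can understate relatedness. If contact rises and falls, keep one family with named subgroups.

5. Run the kinship comparison both ways. This guidance comes from very few sperm whale cases and has no validated cutoff. Mark sparse years as unresolved, because they cannot establish cohesion.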